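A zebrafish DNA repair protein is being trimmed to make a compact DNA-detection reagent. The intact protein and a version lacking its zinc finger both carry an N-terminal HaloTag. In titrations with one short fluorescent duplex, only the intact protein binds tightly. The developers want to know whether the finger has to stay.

**Does sharing a tag make the comparison fair?**

It may not. The tag could block a second binding surface, whose loss matters only when the finger is also missing.

**What should they measure next?**

They should find KD(truncated)/KD(intact) with the tag removed from both proteins, or moved to the opposite end, on 20, 40 and 60 bp DNA. Changing either tagging or length can reverse the conclusion.

**When is the finger required?**

It is required only if deleting it eliminates binding in every arrangement. Where constructs disagree, untagged proteins take priority.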